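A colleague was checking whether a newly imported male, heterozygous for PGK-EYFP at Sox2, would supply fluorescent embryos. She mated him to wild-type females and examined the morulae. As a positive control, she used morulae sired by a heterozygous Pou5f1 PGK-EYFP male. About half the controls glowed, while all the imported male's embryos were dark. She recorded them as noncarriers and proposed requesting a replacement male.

The male should stay, because this test could not establish whether he transmits the allele. The control shows that the microscope detects EYFP, but it does not show that a cassette at another locus should be visible in morulae. PGK reporters can follow their host gene's strong zygotic expression, which begins around the 8-cell stage for Pou5f1 and at the blastocyst stage for Sox2.

The expected positive fraction is transmission probability multiplied by the fraction of carriers detectable. For the control morulae, that is about 0.5 × 1. For the Sox2 morulae, it is about 0.5 × 0, even with perfectly normal transmission.

She should withdraw the noncarrier labels, culture the embryos individually beside known wild types to about embryonic day 4.5, and image and genotype each one. The genotyping is needed because the timing evidence is qualitative, and cassette design and brightness may also affect detection. Future sorts should use the earliest stage that cleanly separates carriers. About half should then glow, and a persistent shortfall would be a reason to look for carriers in the dark group.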